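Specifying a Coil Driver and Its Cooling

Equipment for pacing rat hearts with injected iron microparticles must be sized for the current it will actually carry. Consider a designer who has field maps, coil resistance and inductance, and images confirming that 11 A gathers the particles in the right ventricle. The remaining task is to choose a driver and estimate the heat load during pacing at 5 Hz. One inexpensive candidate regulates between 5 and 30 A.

Reject any driver that cannot reach zero. A standing current preserves the particle deposit yet nearly eliminates pacing, as do brief off-periods. The particles seemingly must slacken away from the wall to strike it afresh, so some washout has to be tolerated.

Design for 22 A over 40 ms, followed by 160 ms without field. Mean heating is approximately current squared × resistance × 0.2, in addition to heat from the earlier collection stage. Because this timing is only a starting point, verify capture on arterial pressure before finalizing the hardware.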